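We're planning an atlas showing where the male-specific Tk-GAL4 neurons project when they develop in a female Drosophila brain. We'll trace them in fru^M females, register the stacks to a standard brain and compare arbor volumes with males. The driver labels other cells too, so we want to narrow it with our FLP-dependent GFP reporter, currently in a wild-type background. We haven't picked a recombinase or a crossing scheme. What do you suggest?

Both of your open choices can decide what lies opposite your transforming allele. Whenever a label or its parent stock brings in a version of the gene being studied, a decision about imaging becomes a decision about development too. Animals that share the allele of interest may then grow different structures.

Your present stock would give fru^M/+ females, which specify these neurons incompletely. An atlas drawn from too few cells could show reduced arbors that you would blame on the female brain around them. The tempting recombinase, fru^FLP, brings a further uncertainty, because that knock-in is a hypomorph and is equivalent to neither wild type nor a null.

The females you want are fru^M/fru^4-40. Over this deficiency, one copy of fru^M gives male cell numbers and gross morphology, although why it does less over wild type is unexplained. Use the brain-restricted Otd-nls:FLPo, which lies outside the locus, and add the deficiency to the reporter stock beforehand, recombining it with any third-chromosome transgenes. Identify the cells by their projections and FruM staining, and note faint ones. Register +/+, +/fru^4-40 and fru^M/fru^4-40 males as references, and check that your females have about five to six cells per hemibrain before you invest in tracing.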